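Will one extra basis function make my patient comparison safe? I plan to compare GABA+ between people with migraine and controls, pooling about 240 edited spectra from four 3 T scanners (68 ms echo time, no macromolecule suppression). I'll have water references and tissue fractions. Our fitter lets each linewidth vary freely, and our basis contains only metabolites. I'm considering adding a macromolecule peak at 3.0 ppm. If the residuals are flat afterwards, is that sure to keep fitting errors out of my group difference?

No. You should add it, but you still have to see what the fitted peak covers.

Without that component, a freely broadening GABA peak can extend over a separate feature at 3.2 ppm. You get a locally flat residual, but estimates that can track grey matter fraction worse than those from fits with obvious leftovers. Adding the component brings that tracking into line for default jMRUI QUEST, where the problem is known, and modestly improves overall agreement between methods. It doesn't generally improve tracking in other fitters, time-domain fitters may agree less with other methods, and the broadening can persist.

Before testing your groups, work through these steps, of which the first two matter most.

1. Add a Gaussian at 3.0 ppm with a full width at half maximum of 14 Hz, scaled to two protons. Use its sum with GABA as your outcome.
2. For each of the four scanners, display the mean spectrum from 2.8 to 3.4 ppm with the fitted components, baseline and residual on top.
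3. If the peak covers 3.2 ppm, refit about 20 spectra with a capped linewidth, drawing from both groups and all scanners. If the baseline climbs into the peak, try a stiffer one.
4. Compare the estimates before and after. Look for people changing rank, and for one group or scanner moving more than another, since that could alter your migraine effect.
5. If tissue fractions vary enough, use grey matter tracking as supporting evidence. Take water-referenced values without tissue correction, scale each site and method to the global median, and calculate a rank correlation with grey matter fraction, excluding bivariate outliers. This can miss baseline distortion, so you still need the plots.

If the refit merely rescales the values, keep your within-scanner comparisons. If ranks change or shifts are unequal, refit everyone with a model that avoids both the overwide peak and the intruding baseline, and report the group difference from both analyses.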